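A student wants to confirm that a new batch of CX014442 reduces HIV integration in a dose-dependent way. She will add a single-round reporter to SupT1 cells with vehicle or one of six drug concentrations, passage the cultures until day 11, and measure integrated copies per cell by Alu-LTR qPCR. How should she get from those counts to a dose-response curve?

Start with what a late count contains. If I(d) is the number of copies per cell initially integrated at dose d, and R(d) is the factor by which that signal changes before harvest, the count is L(d) = I(d) × R(d). Dividing by vehicle gives

L(d)/L(0) = [I(d)/I(0)] × [R(d)/R(0)].

The curve misleads when the last factor grows enough with dose to mask the inhibition. That happens in activated primary T cells, where untreated copies drop sharply within a week but persist with CX014442 above its IC50. Those cells call for a day 3 measurement and a day 7 repeat.

This student is using SupT1 cells, in which day 11 counts fall with dose as expected. The wait does not hide the response she wants to confirm, and it lets unintegrated DNA dilute away.

She should therefore harvest on day 11, subtract background estimated from uninfected cells and reactions without Alu primers, and normalize to CCR5. She can then plot 100 × [1 − L(d)/L(0)] against dose as planned.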